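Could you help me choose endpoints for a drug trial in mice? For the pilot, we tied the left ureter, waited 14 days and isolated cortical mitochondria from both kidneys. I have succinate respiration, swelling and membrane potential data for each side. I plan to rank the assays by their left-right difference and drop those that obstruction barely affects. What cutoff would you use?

Don't drop anything on that ranking. By day 14, mitochondria in the untied kidney can be substantially impaired too, so an assay that deteriorates on both sides could rank last. You might discard your best endpoint.

Run a new pilot with concurrent sham-operated mice, processing sham, contralateral and obstructed kidneys together at equal protein concentration. For each assay, estimate obstructed minus sham and contralateral minus sham, with confidence intervals. Choose endpoints by the first contrast and its variability. The second shows how much your left-right ranking would have subtracted away.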